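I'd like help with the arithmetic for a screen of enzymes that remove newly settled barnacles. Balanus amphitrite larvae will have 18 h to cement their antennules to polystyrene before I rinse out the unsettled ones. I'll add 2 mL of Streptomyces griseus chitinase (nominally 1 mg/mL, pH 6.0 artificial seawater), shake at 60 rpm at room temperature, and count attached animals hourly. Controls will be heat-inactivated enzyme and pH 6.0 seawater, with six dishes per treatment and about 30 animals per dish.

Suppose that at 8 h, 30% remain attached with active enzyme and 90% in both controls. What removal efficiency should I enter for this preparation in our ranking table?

I start from the usual correction for control losses, which is the same arithmetic used for mortality in insecticide tests. It assumes a known starting population, an outcome that can be counted unambiguously, and background losses that would also have occurred in the treated dishes. Cemented barnacle larvae fit that well. They cannot wander off and resettle, and the unsettled ones are rinsed away before the starting count. Both controls retain 90%, so acidity, shaking and the mere presence of added protein account for little loss.

What gives me pause is that a detachment assay is easiest to interpret when the attached object is inert and only its glue can fail. These animals are anchored through antennules with a chitin-containing cuticle, so chitinase might release them by weakening the appendage. Similarly, a Streptomyces preparation may contain proteases, which heating would inactivate along with the chitinase. Either could plausibly account for a good share of the detachment, and would matter if I were claiming that chitin holds the cement together. But the table ranks preparations by their ability to remove barnacles, and an animal released by either route has still been removed. Neither changes the number. Looking for antennule stumps on the dishes would be useful only if the mechanism later becomes of interest.

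Of the 90% expected to remain without active enzyme, 30% actually remain, so I get (90 − 30)/90 = 0.667. I would enter 67% control-corrected removal at 8 h for this S. griseus chitinase preparation, at nominally 1 mg/mL, pH 6.0, room temperature and 60 rpm. Alongside it I would record the raw removal of 70% against 10% in the controls, and use the same correction and time point for the other preparations.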